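When does a missing signal mean that something has simply come unstuck? Cancer cells are scored by the holes they digest in fluorescent gelatin. Some also rip the gelatin from its glass, probably through stronger traction, and so get credit for digestion that never occurred.

In skin tests, hydrogel microneedles held by a loose weight can rise out of the skin beneath their liquid reservoir. No drug arrives, and it is judged unable to penetrate, although a clamped grid would usually keep the needles in. Both errors come from trusting an inadequate hold.

**Exercise**

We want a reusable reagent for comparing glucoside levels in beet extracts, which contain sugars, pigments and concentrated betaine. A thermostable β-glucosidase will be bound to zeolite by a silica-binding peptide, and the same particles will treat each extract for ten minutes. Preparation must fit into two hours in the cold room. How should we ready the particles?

**Solution**

One attached layer must stay constant through successive liquids. Any that escapes lowers later readings, and the samples take the blame. The enzyme stands where the gelatin and needles did, though its threat is chemical: betaine can release the peptide. Later extracts could falsely seem poor in glucoside.

Our equivalent of the clamp is a network of links between proteins. In a short, cold step this can take about 10% glutaraldehyde, and the cautious-looking 0.5% leaves much enzyme free to elute. Bind 20 µg per 5 mg of zeolite, rotate in 100 µL of 10% for 1.5 hours at 4 °C, and wash three times. Before running extracts, confirm that three five-minute rounds of 1 M betaine release activity only from an uncrosslinked control.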